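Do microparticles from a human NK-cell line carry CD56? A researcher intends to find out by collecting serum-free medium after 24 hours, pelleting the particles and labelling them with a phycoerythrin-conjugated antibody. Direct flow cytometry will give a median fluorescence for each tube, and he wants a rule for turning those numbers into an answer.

The natural first move is to subtract the isotype reading. To see what that leaves, write the sample's fluorescence as F = B + S + N, where B is baseline, S comes from CD56 binding, and N is everything else this antibody contributes. The isotype gives B + I, with I its own background staining. The difference is S + N − I.

That equals S only when N equals I. Yet leukocyte particles often stain above isotype for antigens their source cells lack, so N can exceed I. Antibody in buffer can also underestimate N.

What produces N? The best guess is antibody binding the particles independently of CD56, with debris or aggregates as runners-up. Estimating it requires only that we keep the antibody and set S to zero.

He should therefore process particles identically from CD56-negative cells and stain equal amounts at the same concentration. Since N varies with the source, he needs at least two types, such as verified negative B-cell and T-cell lines. Isotype, antibody-only and CD41-stained platelet particle tubes complete the run.

He should accept CD56 when F reproducibly exceeds the highest negative, and otherwise conclude that no specific staining was detected.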